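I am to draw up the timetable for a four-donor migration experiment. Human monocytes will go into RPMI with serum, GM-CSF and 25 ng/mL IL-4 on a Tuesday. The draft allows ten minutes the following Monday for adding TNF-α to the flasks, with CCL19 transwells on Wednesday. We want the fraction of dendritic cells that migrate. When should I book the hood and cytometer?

Ten minutes implies that the second treatment goes straight on top of the first. But a stage doesn't end just because my calendar says so. Whatever drove it still reaches the cells, and may pull against whatever comes next.

In these flasks IL-4 would stay through maturation, and with TNF-α that is known to cut surface CCR7 two- to threefold. Migration could fall by nearly half, so I would underrate our donors. Changing the medium the next morning is too late to prevent it, as suppression appears within eight hours.

Monday therefore needs time to remove IL-4 before any TNF-α goes in. I'll reserve the hood and centrifuge from eight to ten, recover all the cells including floaters, and wash three times in full tubes of cytokine-free RPMI, because even 1 ng/mL matters. At ten they go into fresh RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α. That puts harvest at ten on Wednesday, the five-hour transwells at eleven, and the cytometer just after four.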